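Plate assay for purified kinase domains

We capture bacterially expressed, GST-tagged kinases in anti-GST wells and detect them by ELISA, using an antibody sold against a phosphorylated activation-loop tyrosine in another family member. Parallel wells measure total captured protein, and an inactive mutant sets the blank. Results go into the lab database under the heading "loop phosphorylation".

Include a tyrosine-to-phenylalanine mutant of the target site before assigning this signal to the loop.

1. Express and plate it alongside wild type and the blank. The blank lacks all autophosphorylation, so it cannot distinguish sites, however conserved the epitope.
2. Compare signals per unit of captured protein. Retained signal means the antibody is not site-specific.
3. If signal disappears, confirm that the mutant still binds a general phosphotyrosine antibody, because inactivation would also erase it.
4. Until both checks pass, enter "tyrosine autophosphorylation, site unassigned", since other tyrosines may contribute.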